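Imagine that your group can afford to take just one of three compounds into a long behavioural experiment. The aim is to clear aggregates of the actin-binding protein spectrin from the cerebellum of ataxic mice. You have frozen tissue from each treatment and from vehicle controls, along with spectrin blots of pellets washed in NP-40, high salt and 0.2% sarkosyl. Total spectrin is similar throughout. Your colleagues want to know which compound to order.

Most people would first rank the pellet bands and order the compound with the faintest one. But think about what spectrin does for a living. It binds actin, and actin can survive those washes. Much of your band may be healthy membrane skeleton. A compound that damages that skeleton could halve the signal while increasing the scarce aggregates, and you would declare it the winner.

So before you rank anything, find a preparation that passes two tests on spare cerebellum. Actin must become undetectable, and a known aggregate must remain. The second test alone will not do, because gentle washes pass it too. If actin lingers, wash harder. If the aggregate goes, back off.

Here is your starting recipe. Stay at 0–4 °C in 50 mM HEPES, pH 7.5, and carry the pellet forward. Lyse a 10% homogenate in 0.5% Triton X-100, spin for 20 minutes at 20,000 × g, then resuspend and repeat. Every spin after that is 45 minutes at 130,000 × g. Give two washes in 1.6 M sucrose with 0.5% Triton. Leave the material for 16 hours in 1 M NaCl containing 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin, and wash without the enzyme. Finish with two washes in 0.5% sarkosyl and dissolve in 8 M urea with 1% SDS.

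Now run total, mild and stringent samples for every mouse. If stringent bands are too weak to measure, have a blinded colleague call them present or absent, and compare proportions. Ask whether positive mice have weaker mild bands, within treatments as well as overall. With steady totals, that would suggest, without proving, a shift from working protein to aggregate.

There is little evidence on how often rankings reverse, and harsh washes sacrifice some real aggregates, so report both pellets. But choose your compound by whether it lowers the stringent signal against vehicle.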